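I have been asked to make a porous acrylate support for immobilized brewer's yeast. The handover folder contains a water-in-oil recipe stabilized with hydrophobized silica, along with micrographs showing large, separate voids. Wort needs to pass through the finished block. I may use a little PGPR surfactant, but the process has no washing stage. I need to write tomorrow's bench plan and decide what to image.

Those voids need windows, and I have very little surfactant to make them with. My instinct is to weigh everything into the oil together, but PGPR could change how the silica wets and cost me the emulsion. Stirring it in at the end should preserve stability, yet too little might get through the particle shells to open them.

So I want the silica anchored first, with some interface still to be made. I will disperse silica and initiator in monomer, and dilute the PGPR separately in its own mass of reserved monomer. I will divide the water into thirds and incorporate two, one at a time. Then the PGPR goes in, followed by the last third, a final shake and the cure. I will emulsify by hand in 25-second bursts, because our centrifugal mixer may not manage a particle emulsion.

This order has thin support, labs disagree, and silica may behave differently from hydroxyapatite. I will therefore also make PGPR-first and PGPR-last batches at the same dose, and inspect fracture faces for windows by electron microscopy.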